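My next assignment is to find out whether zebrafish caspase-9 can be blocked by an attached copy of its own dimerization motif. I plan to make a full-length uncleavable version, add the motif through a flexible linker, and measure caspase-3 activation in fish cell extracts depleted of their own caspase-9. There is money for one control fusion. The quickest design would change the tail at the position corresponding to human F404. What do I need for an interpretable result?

I need a tail that leaves the enzyme working, and an interface-breaking mutation doesn't guarantee one. Human caspase-9 shows why. F404D in its own motif prevents normal self-association, yet a tethered F404D motif abolishes the activity of the full-length uncleavable enzyme on Apaf-1 apoptosomes, both purified and in lysates. A scrambled tail leaves that enzyme fully active on purified apoptosomes.

Whether the fish protein shares this behavior is unsettled, but with only one control to spend on, a scramble is the better starting point. I'll rearrange the residues of the zebrafish motif, adding and removing none, and use the same linker in both fusions.

Then I'll put equal concentrations of unfused, native-tail and scrambled-tail protein into portions of one extract, activated identically in the buffer I mean to keep using. The control passes if it gives as much caspase-3 activation as the unfused protein. Once it passes, I can attribute a loss of activity with the native tail to its sequence.

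The money goes to the scrambled construct.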